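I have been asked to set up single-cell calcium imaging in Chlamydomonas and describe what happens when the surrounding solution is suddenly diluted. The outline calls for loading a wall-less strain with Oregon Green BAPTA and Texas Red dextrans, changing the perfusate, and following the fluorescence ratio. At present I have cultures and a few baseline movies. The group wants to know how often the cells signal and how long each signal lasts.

The wall-less strain is the detail that stops me. Presumably someone expected freer swelling to open more channels. However, the wall seems to make little difference to water entry, and this alga manages its volume with contractile vacuoles. Wall-deficient cells may give me no spikes at all, whereas a walled wild type should give them in half to two-thirds of cells. The mutants can be the more responsive ones in NaCl, but that does not predict their behaviour in water.

I will therefore build the assay on walled cells. Since the evidence is slim and the cause unknown, I will run the original strain beside them and see for myself.

Two other choices could also give me empty traces. The shock has to be close to pure water, so I will switch quickly into deionized water containing 50 µM CaCl₂. The threshold has to sit below a typical 6% spike, so I will require green/red to exceed baseline by 3% for two frames running, at 3-5 frames per second. Resting movies will tell me how often noise passes that test.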